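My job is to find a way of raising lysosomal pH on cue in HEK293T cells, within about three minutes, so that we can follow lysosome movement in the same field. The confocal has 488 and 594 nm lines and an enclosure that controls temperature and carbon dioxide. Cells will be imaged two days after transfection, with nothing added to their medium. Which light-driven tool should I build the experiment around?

Drift in the medium's pH is the obvious worry during live imaging, but the controlled enclosure takes care of that.

What needs thought is that I must shift a gradient while the machinery maintaining it stays switched on. It is tempting to pick whatever lets the accumulated ion escape. Yet a leak changes membrane voltage as well as concentration, and an electrogenic pump responds to both. The balance can finish on the opposite side from the one I intended.

My tempting pick would be ChR2, and the machinery is V-ATPase. In this cell line, opening lysosomal ChR2 lowers pH over about 70–150 seconds, probably because cation efflux frees the pump to import more protons. I would be filming acidified lysosomes and attributing their movements to alkalinisation.

So I cannot choose by proton permeability. ChR2 raises pH only after V-ATPase is blocked with bafilomycin, and I am adding no drugs. The tool that works under my conditions is the chloride pump NpHR3.0, which I know from its observed effect and could not have deduced.

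I will coexpress its mCherry-tagged lysosomal form with lysosomal pHluorin, stimulate at 594 nm, and keep the 488 nm imaging light dim. I will plot background-subtracted fluorescence over its prestimulation value, expecting a progressive rise across one to three minutes. Before tracking anything, I will find the lowest power that gives a clear rise while identically lit cells carrying only tag and reporter stay flat.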